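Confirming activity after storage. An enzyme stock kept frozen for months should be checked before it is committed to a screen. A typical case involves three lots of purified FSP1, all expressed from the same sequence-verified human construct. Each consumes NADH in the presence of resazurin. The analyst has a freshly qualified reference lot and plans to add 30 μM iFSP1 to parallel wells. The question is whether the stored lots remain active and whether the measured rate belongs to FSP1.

Use 30 μM iFSP1 as planned, and expect it to remove nearly all of the activity. A high dose causes trouble when it is meant to distinguish human from mouse FSP1, because purified mouse enzyme is also substantially inhibited, despite the compound's human specificity in cells. That task needs curves for both species and a lower dose. Here every lot comes from the same human construct, and no protein is expected to resist. With a human IC50 of roughly 0.3 μM, the planned dose is about a hundredfold excess, which suits a test of whether the signal depends on FSP1.

1. Thaw the stored lots and the reference on ice, measure their protein concentrations, and dilute them equally in assay buffer.
2. Prepare triplicate wells of each with iFSP1 and with matched DMSO. Include enzyme-free blanks for both conditions, and check that the compound stays dissolved.
3. Give all wells the same preincubation, then start the reaction using the routine NADH and resazurin concentrations.
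4. Measure the initial linear rate and subtract the corresponding blank.
5. Divide each solvent rate by the amount of protein, and compare this specific activity with the reference using the laboratory's usual tolerance. This comparison reveals losses during storage, since a weakened lot can still be fully inhibited.
6. Calculate the percentage remaining as 100 × inhibited rate/solvent rate. A limit of 10% is a reasonable starting point, although it is unvalidated and should be checked against repeat runs of the reference.
7. Accept lots that meet both criteria.

If one lot retains substantial activity while the reference is suppressed, repeat the measurement and look for a contaminating NADH-consuming activity. If the reference also escapes inhibition, check the inhibitor stock and the blanks first.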